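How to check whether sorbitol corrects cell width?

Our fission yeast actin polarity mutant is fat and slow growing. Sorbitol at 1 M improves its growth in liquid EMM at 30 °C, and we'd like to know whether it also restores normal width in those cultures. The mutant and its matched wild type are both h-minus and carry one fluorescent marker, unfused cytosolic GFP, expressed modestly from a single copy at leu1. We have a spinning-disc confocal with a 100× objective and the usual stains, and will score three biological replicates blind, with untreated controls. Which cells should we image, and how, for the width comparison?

Width in fission yeast is largely laid down as the wall is built at the tips, and old cylindrical wall is handed on to daughters. A cell moved into sorbitol a few hours ago can therefore remain fat even if its new growth is normal, while a freshly shocked cell is thinner merely from losing water. You want cultures kept exponential in sorbitol for many generations, around eight to ten. Septated cells give you a common cycle stage despite the different growth rates.

The next question is what happens between flask and objective. The wall is elastic, so rinsing sorbitol-grown cells in water or PBS, or putting them on a plain EMM pad, will make them swell and may burst the weakest mutants. That could hide a real rescue or remove the fattest cells from the sample. Fixation changes dimensions too, and a pressed coverslip flattens fat cells most. These are the errors most likely to affect your answer.

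Cytosolic GFP at a modest single-copy level is unlikely to disturb shape, and both strains carry it. It outlines the cytoplasm, though, and its apparent edge depends on brightness and threshold, which may shift with sorbitol. The peaks of a wall stain are a steadier ruler. Sorbitol also raises the refractive index, but near the coverslip that should barely affect a lateral distance of about four micrometres.

I would image live, septated, GFP-retaining cells from those adapted cultures, covering both strains with and without sorbitol. Add a little calcofluor directly to each aliquot and let the cells settle in lectin-coated glass-bottom wells, in their own medium at 30 °C, without washing. Take short stacks and measure maximum wall-to-wall width in the medial plane, away from the septum, in about fifty cells per sample. Compare the mutant's excess over wild type in each medium, using the three cultures as replicates. I am confident this will reveal any substantial correction.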